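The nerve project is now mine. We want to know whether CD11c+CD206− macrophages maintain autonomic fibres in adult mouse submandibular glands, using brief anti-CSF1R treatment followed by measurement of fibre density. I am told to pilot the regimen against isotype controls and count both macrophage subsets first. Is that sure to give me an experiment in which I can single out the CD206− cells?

Yes, counting is a sound test of whether depletion is selective in number. It cannot make it selective or show that survivors function normally. CD206− cells fall markedly, but labs get mixed outcomes for CD206+ cells, so I will budget for losing both.

I will compare four treated mice with four matched isotype controls, using bead-based absolute counts and IBA1/CD163 sections. Unless both show CD206− loss with CD206/CD163+ numbers preserved, I will report nerve changes without assigning them to one subset.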